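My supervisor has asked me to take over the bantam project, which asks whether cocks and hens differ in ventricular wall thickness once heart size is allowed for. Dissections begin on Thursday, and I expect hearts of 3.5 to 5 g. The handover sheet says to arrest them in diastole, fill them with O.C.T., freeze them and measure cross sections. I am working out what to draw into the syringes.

Most people would try one stroke volume first, thinking it safely below what a relaxed ventricle holds. Yet that much can split the right wall in the freezer, however sound it looks beforehand. The likely reason is that O.C.T. expands as the muscle loses its give. An end-diastolic fill would be worse, at about triple what I need.

So I will weigh each heart, calculate 0.175 × M^1.05 mL with M in grams, and inject half into each ventricle. My syringes should hold 0.33 mL for a 3.5 g heart and 0.47 mL for a 5 g heart. If I overshoot, I will draw the surplus back.

This is a rule of thumb, and my largest hearts may stretch it, so I will section some frozen extras before Thursday. Tears mean a smaller fraction, while collapsed chambers mean checking for leaks first. Both sexes will get the fraction I settle on.

After that, I can cut square to the long axis, measure intact walls at a matched level and scale by each section's equivalent diameter.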